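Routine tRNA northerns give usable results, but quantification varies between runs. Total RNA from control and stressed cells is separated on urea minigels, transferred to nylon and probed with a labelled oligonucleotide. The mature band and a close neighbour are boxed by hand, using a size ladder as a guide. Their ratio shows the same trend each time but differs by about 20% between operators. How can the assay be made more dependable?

Replace the hand-drawn boxes with a fixed analysis method, since small boundary and background choices strongly affect close bands. First, have everyone quantify the same image. If the 20% persists, the problem is analysis; if it disappears, concentrate on the samples and gels.

1. Use lane profiles from unsaturated raw images, with one lane width and background rule. Split the peaks at the valley, or fit two peaks if they overlap, ideally with a shared script.
2. Improve separation with a 15 to 20 cm, 10% urea gel, pre-run for 30 minutes. Flush the wells and load equal amounts, around 2 micrograms.
3. Establish what the neighbour is, because a ladder cannot distinguish precursor from aminoacylated or end-trimmed tRNA. Incubate an aliquot in 100 mM Tris, pH 9, at 37 °C for 30 minutes, precipitate, and run it beside untreated RNA. If the bands merge, the ratio reflects charging, which drifts with handling. Deacylate routinely, or use acid extraction and acid urea gels if charging is your interest. A leader, trailer or intron probe tests for precursor. If both tests are negative, see whether CCA-adding enzyme moves the neighbour to the mature position, indicating a trimmed 3′ tail. Try this even for an upper band, since Trypanosoma brucei tRNA-Thr runs slower without its CCA on 8% urea gels.
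4. Run a single-use aliquot of one reference RNA on every gel, and check linearity once with a twofold dilution series.

Report stressed relative to control within each blot. If variation remains, have one person quantify all the images blind.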